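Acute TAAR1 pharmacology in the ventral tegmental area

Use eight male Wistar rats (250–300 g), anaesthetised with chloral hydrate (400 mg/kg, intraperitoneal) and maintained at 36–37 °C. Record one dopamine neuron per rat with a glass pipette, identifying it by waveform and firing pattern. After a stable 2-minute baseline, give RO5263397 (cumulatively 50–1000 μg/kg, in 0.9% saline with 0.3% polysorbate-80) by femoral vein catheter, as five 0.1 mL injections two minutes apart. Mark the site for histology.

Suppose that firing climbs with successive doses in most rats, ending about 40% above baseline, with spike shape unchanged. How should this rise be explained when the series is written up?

Because dose and elapsed time rise together, I would first ask what else could move firing in those ten minutes. Chloral hydrate at this dose lasts roughly an hour or two, and surgery and searching use much of that, so some rats may be lightening. However, a rise from about 4 to 5.6 spikes per second, starting after a flat baseline and recurring in cells found at different times, is more than I would expect from drift. Check the anaesthesia records, since a two-minute baseline cannot exclude a smaller contribution.

The vehicle is a weaker candidate. The total of 0.5 mL is roughly 3% of blood volume and carries about 5 mg/kg polysorbate, which is unlikely to produce sustained excitation of this size in rats. Unchanged spikes also argue against the pipette progressively irritating the cell.

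Saturation and timing matter more for the shape of the curve. Your doses are roughly 0.25 to 5 μmol/kg, which could give free brain concentrations from tens of nanomolar to around a micromolar, against a potency in the tens of nanomolar or below. TAAR1 may therefore approach saturation before the last dose. Little drug will be cleared in two minutes, but brain entry and signalling may still be catching up, so later increments could partly reflect earlier injections.

I would write this up as a probable drug-induced increase in firing with cumulative dosing. The direction makes sense because RO5263397 is a partial agonist. TAAR1 tonically restrains dopamine neurons, and a low-efficacy ligand can reduce that signalling, producing an antagonist-like rise where a full agonist would inhibit. Present that mechanism as an interpretation, since systemic dosing establishes neither the receptor nor a local site of action. Avoid quoting an equilibrium ED50, and state that a time-matched vehicle series is needed to say how much of the 40% belongs to the drug.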